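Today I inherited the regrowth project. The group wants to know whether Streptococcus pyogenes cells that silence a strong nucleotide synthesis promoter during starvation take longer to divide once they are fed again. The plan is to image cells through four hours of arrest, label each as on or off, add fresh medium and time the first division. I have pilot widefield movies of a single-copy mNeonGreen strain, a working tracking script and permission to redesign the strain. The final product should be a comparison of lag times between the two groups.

The lag comparison will only be as good as my labels, and those depend on the reporter. Untagged mNeonGreen would make silent cells look active for hours. The standard ASV-ended ssrA degradation tag would cause the opposite error, since in this species it leaves single-copy mNeonGreen scarcely above background. Either mistake would mix my groups and could hide a real difference in lag.

I want the LDD ending. I learned it as a nondegradable control, but in S. pyogenes it should give visible cells that lose about half their fluorescence in three hours without synthesis. I will work in this order.

1. I will encode codon-optimized mNeonGreen, the full native ssrA tag with its final three residues replaced by LDD, and a stop. Untagged and promoterless controls will go into the same site.
2. I will grow everything in RPMI-based defined medium and try 300 ms exposures at 100×. Unless growing cells stand well clear of the promoterless strain, I will go no further.
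3. After checking susceptibility, I will give exponential cultures either 100 µg/mL spectinomycin or water. Background-subtracted signals will give me k = −ln(F(t)/F(0))/t and a half-life of ln(2)/k. I need my own value because the expected one has little evidence behind it.
4. I will image during growth, at arrest and each hour until feeding. With complete shutdown and unchanged decay, roughly 40% of the signal should remain at four hours, so my script must not require darkness to call a cell off.
5. I will block a parallel sample at arrest, since starved cells may degrade protein differently. Its single-cell distribution will be my reference for silence.
6. I will label untreated cells as on when they retain clearly more signal than that reference, flag ambiguous ones, and only then compare lag times.

I cannot rank cells whose shutdown differs by minutes, so I will promise only broad groups.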